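**Trapping live cells in electrodeposited PEG gels**

When an electrode oxidizes ferrocenedimethanol to crosslink thiolated PEG around live E. coli, equal charge does not give equal cell-laden gel. Lowering the concentration of this mediator and depositing longer to match the charge traps far fewer cells. At 0.5–1 mM, over runs of up to two minutes, charge accumulates while the cell-laden layer barely grows. Entrapment is weak at 2 mM and strong at 5 mM. This holds across OD600 1–6, so using fewer cells within that range does not rescue it.

**Why it happens**

The cause is unsettled. Cells may reduce the oxidized mediator, which would then carry current without making crosslinks. Alternatively, they may hinder crosslinking directly. Gel forms at 0.5 mM when polymer beads replace cells, though the evidence for this is slight. That points to interference by the cells without showing how.

**What to do**

1. Choose the mediator concentration with cells present, starting at 5 mM. This is a working value rather than a known optimum. A workable recipe uses 50 mg/mL 4-arm thiolated PEG in pH 7.4 phosphate buffer, on indium tin oxide at +0.8 V.
2. Keep the delay between loading and deposition fixed. With the electrode at the bottom of the well, settling for 30 minutes multiplies the trapped-cell signal severalfold or more at similar thickness, so uneven delays spoil comparisons.
3. If you want less mediator, deposit to the same charge at your intended concentration and at 5 mM. Rinse, then compare thickness and trapped-cell signal in confocal stacks. Cell positions cannot reveal empty gel. To see the gel itself, include 0.1% of the PEG with a contrasting fluorescent label.
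4. Once the mediator is sufficient, tune thickness with time. At 5 mM, expect about 60 µm after 60 s. Growth slows with time, and thickness rarely exceeds 100 µm.

**Limits**

The minimum useful concentration is not established, and these numbers should not be assumed for cell-free gels. Don't count on much longer runs or higher voltage to compensate for low mediator. The 5 mM recipe also traps yeast, algae and mammalian cells. Whether low concentrations fail with other organisms or mediators is open, so run the comparison with those too.

**The decision**

If the lower concentration matches 5 mM on thickness and trapped cells, keep it. If it is much worse, add mediator rather than time. Judge by the rinsed gel, never by charge alone.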